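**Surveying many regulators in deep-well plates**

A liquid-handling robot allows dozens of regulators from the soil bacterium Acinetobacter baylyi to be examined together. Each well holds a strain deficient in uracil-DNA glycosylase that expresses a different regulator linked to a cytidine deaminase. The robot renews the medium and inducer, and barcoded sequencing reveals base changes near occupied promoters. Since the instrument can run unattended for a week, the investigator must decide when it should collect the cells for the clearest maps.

Collection time should be optimized by measurement. The inheritance of edits suggests that the longest run must be best, yet each well is also a growth competition. Editing may reach its height within about a day and then recede across targets, apparently because lineages burdened with mutations divide more slowly. Neither replenished inducer nor small dilutions guarantee protection.

Program the robot to induce at a density equivalent to OD600 1.0 and to dilute fivefold every 12 hours. Pellet and freeze each spent plate through at least 48 hours. For every regulator with known targets, sequence several strongly and weakly edited promoters from this archive and plot the highest edited fraction in each against time. Prepare genomic libraries from three independent wells at the summit of those curves, even if different regulators must come from different plates.

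Where no targets are known, take the 24-hour plate and assume that later ones will give less. This default rests on limited evidence, so retain the archive and check the timing once candidate promoters emerge.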